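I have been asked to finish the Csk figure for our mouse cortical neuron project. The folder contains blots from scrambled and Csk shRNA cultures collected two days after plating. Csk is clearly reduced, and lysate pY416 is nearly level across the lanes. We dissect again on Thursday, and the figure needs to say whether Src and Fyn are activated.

Level bands can result when kinase near the plasma membrane switches on while the internal pool stays unchanged. On Thursday's cultures I will therefore biotinylate the intact cell surface, quench, and lyse in Triton with phosphatase inhibitors. I must leave out SDS so the kinases follow their biotinylated partners onto streptavidin. Then I will divide captured pY416 by input pY416 and compare each knockdown with its scrambled partner. A rise over steady input would support local activation. The precedent is slim, so I will confirm it with a second hairpin.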